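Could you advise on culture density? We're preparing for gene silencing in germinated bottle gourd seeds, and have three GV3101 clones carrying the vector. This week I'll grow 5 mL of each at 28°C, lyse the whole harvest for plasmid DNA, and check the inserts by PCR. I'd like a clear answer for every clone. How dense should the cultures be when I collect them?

Any choice of dose raises the possibility that more input will give less output, and your project does include such a step. Germinated bottle gourd seeds soaked for a day silence much better at OD600 0.4 than at 1.0. The explanation is unproven, though it may involve stress or plant defences.

That decline requires living plant tissue in prolonged contact with the bacteria. All of this week's cells will be lysed, so none will meet a seed, and the soaking optimum has no bearing on your harvest.

Grow them with the appropriate antibiotics until well turbid, usually one to two days. Pellet the volume that your extraction kit recommends and prepare the DNA normally. Then run the PCR alongside a known plasmid and a no-template control.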